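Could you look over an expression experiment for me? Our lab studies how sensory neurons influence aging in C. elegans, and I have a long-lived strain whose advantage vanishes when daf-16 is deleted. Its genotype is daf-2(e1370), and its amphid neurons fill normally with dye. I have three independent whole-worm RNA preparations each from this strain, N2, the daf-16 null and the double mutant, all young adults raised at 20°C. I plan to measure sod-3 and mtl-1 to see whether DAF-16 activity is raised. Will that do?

Yes, those reporters suit your strain. They can mislead in sensory cilia mutants such as daf-10, where young adults need daf-16 for long life yet leave both genes uninduced, and the signature lies mostly in lowered repressed targets. Your mutation is in daf-2, the background in which sod-3 and mtl-1 are well-established readouts, so go ahead as planned.

1. Check that the samples were matched by developmental stage and grown on the same food. Since daf-2 animals can develop more slowly, equal hours on the plate do not guarantee equal stages.

2. Treat the RNA with DNase and reverse-transcribe equal amounts. Include controls without template and without reverse transcriptase, and confirm that each primer pair gives one product with close to twofold amplification per cycle.

3. Measure sod-3, mtl-1 and several stable reference genes in all four genotypes. Average the technical wells, treating each independent preparation as one replicate.

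4. Calculate ΔCt as the reporter Ct minus the mean reference Ct. Subtract the control's mean ΔCt to obtain ΔΔCt, and report −ΔΔCt as the log2 fold change. Compare daf-2 with N2, and the double mutant with the daf-16 null.

5. For each reporter, run a two-way ANOVA on ΔCt with daf-2 and daf-16 status as the factors. You are looking for clear induction in daf-2 that shrinks without daf-16, with a significant interaction.

If you see that pattern, you can conclude that DAF-16 transcriptional activity is raised. Your lifespan genetics already supply the separate evidence that the factor matters for the phenotype, although whole-worm RNA will not tell you which tissues respond. If both reporters come out flat, check the strain's genotype, the RNA quality and the primers first, because induction is expected in this mutant.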